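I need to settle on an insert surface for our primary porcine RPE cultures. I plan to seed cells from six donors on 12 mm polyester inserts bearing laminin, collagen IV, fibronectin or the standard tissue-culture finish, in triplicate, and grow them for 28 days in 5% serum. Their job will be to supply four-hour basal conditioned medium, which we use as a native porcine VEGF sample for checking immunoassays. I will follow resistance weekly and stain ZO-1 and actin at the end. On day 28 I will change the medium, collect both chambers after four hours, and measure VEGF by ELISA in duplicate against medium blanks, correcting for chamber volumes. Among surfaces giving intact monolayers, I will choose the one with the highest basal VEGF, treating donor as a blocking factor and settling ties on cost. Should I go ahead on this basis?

By day 28 the four surfaces may look much alike to the cells. Serum supplies adhesion proteins at every feed, and RPE lays down its own matrix, so any early advantage from a coating could well have faded. That would matter if I were studying how matrix regulates VEGF. I only need productive mature cultures, though, so a tie would be a usable answer and would point me to the cheapest insert.

The collection could flatten real differences if the cells ran short of nutrients or VEGF accumulated until uptake balanced secretion. Both seem unlikely after just four hours in fresh medium. Too little VEGF is also conceivable, but confluent RPE normally secretes it generously, and four hours is the interval I will use in production, so a low reading would tell me something true about the supply. Likewise, a coating or the membrane might retain some VEGF, but only what reaches the basal medium is of use to me.

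A leaky monolayer could mix the two chambers and distort the ranking, which I have covered by requiring intact cultures on resistance and ZO-1 staining. The medium blanks account for any signal from serum, and the volume correction keeps the larger basal chamber from disguising its share. A surface might win simply by carrying more cells, but that still gives me more sample. Six donors may not resolve small differences, although blocking should reveal one large enough to justify buying a coating.

I will go ahead as planned, choosing the highest basal VEGF among intact monolayers and taking the cheapest qualifying surface if they cannot be separated.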